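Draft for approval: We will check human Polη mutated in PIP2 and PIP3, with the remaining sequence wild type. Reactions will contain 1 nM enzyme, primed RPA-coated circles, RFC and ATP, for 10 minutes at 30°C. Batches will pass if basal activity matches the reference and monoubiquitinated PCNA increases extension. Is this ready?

Comments: Demanding stimulation from a binding mutant can be unfair, since a partner it cannot engage may obstruct its substrate. That is probably why both plain and modified PCNA inhibit Polη lacking all three PIP boxes, despite an intact UBZ.

That outcome requires the last box to be lost, however. Your construct keeps PIP1, which together with the UBZ supports stimulation by modified PCNA under these conditions. The criterion is sound, so proceed.

1. Compare clamp-free extension with the reference.
2. Assay with 20 nM monoubiquitinated PCNA trimer, running wild type alongside as usual.
3. Pass batches with normal basal activity and a clamp-to-no-clamp ratio reproducibly above one.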